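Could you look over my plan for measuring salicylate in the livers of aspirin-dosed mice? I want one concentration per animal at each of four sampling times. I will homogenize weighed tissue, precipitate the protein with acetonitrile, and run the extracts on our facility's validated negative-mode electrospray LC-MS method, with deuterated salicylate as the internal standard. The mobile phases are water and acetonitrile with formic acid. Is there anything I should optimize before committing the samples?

Your existing method suits the job. The case in which liver salicylate calls for fine tuning of an additive is negative-mode MALDI imaging with peracetic acid in sprayed norharmane. There, 5 mM improves the signal, but a screen that jumps from 1 to 10 mM misses the improvement. You are injecting extracts into an electrospray source, with neither of those reagents present, so that behavior gives you no reason to screen your mobile phase.

Add the internal standard before precipitation, so that it tracks extraction losses as well as ion suppression. Keep the samples cold and process them promptly, because residual aspirin can hydrolyze to salicylate. Prepare calibrators in undosed liver homogenate across the expected range, along with blanks and low, middle and high quality controls.

Randomize the injection order across sampling times, and check for carryover after the highest calibrator. Calculate concentrations from the ratio of analyte to internal standard peak area, correct for dilution, and express them per gram of liver. Go ahead with the facility's method as written.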